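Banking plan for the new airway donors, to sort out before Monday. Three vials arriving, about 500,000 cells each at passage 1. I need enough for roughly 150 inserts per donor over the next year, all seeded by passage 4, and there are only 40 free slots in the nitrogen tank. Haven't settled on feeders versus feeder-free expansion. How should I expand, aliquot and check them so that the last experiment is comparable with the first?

I'd go feeder-free, expand each donor once, and freeze a single bank at passage 2. Every experiment then follows the same route: thaw, expand as passage 3, and seed inserts at passage 4. PneumaCult-Ex Plus or a similar medium should comfortably cover this. Irradiated 3T3-J2 feeders with Y-27632 are better for poor growers or extended passaging, but add variability and need tank space.

Assuming one vial per donor, thaw each into two collagen-coated T75 flasks, about 3,300 cells/cm². Harvest at 70 to 80% confluence, usually after five to seven days, since overgrowth impairs differentiation. Expect roughly 5 to 8 million cells. Pool within each donor and freeze 13 vials of about 400,000 in CryoStor CS10 or medium with 10% DMSO, cooling at 1°C per minute and moving them to nitrogen the next day. That uses 39 slots. If yield is low, freeze 250,000 per vial rather than adding a passage.

Allow ten vials per donor for experiments, one for validation and two in reserve, ideally in another tank. Each vial, grown in two T75s, should give at least 4 million cells. Fifteen 12 mm inserts at 150,000 each need 2.25 million, so ten thaws cover your 150 with room to spare. For 6.5 mm inserts, seed about 50,000.

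Before relying on the bank, test for mycoplasma, record an STR profile, and take the validation vial through 28 days at air-liquid interface. Look for viability above 80%, KRT5 and p63 positive starting cells, stable TEER (typically above 300 Ω·cm²), beating cilia and MUC5AC staining. Repeat the TEER and differentiation checks on untreated inserts in every run, and log population doublings, which reveal drift better than passage number.

Before Monday, check how the supplier counts passages and ask to reserve single lots of inserts, collagen and media, as expiry dates allow. Overlap old and new lots for one run, and spread conditions across the year so that treatment never tracks with date.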